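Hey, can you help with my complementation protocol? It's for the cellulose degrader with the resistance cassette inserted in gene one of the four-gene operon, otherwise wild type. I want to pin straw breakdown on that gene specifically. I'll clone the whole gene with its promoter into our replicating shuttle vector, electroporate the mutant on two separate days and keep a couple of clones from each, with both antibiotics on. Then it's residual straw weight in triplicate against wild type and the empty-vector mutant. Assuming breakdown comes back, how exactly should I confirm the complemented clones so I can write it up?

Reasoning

What would restored breakdown show? You want it to mean that gene one, supplied from the plasmid, is enough. But the cassette may also silence the three downstream genes. If it does, gene one alone should rescue poorly. So could breakdown return by another route?

I think it could. Your plasmid shares sequence with the chromosome on both sides of the cassette. A single crossover downstream of the insertion would put the promoter and an intact gene one directly ahead of genes two to four. That rebuilds the whole operon. Would the antibiotics prevent it? No, because both markers remain. Would the empty vector reveal it? No, because it lacks the homology. Independent clones could each recombine, and growth on straw could enrich rare recombinants during the assay.

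What else worries me? An unrelated suppressor is unlikely to appear in all four clones and spare the empty-vector control. Weighing noise is covered by your triplicates. Chromosomal repair is the risk that survives, though I can't say how frequent it is in your organism. Detecting the gene or recovering free plasmid would not exclude it.

So I would confirm the clones by checking the chromosome, in both the inoculum and cells recovered from the finished straw cultures. Pair a primer in gene one, upstream of the insertion site, with one in gene two, outside the cloned fragment. The unchanged mutant gives only the long, cassette-containing product. A repaired operon gives the short, wild-type product. Add a vector primer paired with the gene two primer to detect integration. Run wild-type DNA diluted into mutant DNA to establish sensitivity. Template switching can create faint bands, so verify any positive on reisolated colonies.

If the plasmid sequence is correct and the endpoint cells retain the mutant locus without appreciable repair, write it up as complementation in trans by gene one. If recombinants have taken over, the rescue cannot be assigned to that gene alone.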